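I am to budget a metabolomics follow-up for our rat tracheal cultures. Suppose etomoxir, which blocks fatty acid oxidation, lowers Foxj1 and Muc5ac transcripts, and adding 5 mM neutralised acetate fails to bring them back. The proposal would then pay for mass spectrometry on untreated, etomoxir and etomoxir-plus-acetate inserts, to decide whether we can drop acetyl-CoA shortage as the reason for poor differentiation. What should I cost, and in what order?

Most people would book the spectrometer first and drop the hypothesis if acetate raised acetyl-CoA. But 5 mM acetate itself lowers ciliated and goblet transcripts in mouse airway cultures, even when neutralised. If it does so through feedback on fatty acid oxidation, acetyl-CoA could rise while differentiation stays poor.

Acetate's effects vary between labs, and ours are rat cells, so my first line item is qPCR. I need three independent cultures, each with day 0, pH- and sodium-matched vehicle, acetate, etomoxir and the combination. Should acetate alone suppress the markers, the rescue is inconclusive and I will try lower doses, with no guarantee of finding a useful one. Failure counts only at a dose that spares differentiation and replenishes acetyl-CoA under etomoxir.

My second item is blocking SLC25A1 or ATP citrate lyase with oxidation intact, which reduces ciliation in some labs' hands. Before believing a negative, I would need histone acetylation blots confirming depletion and an attempt with knockdown or BMS-303141.

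I will request those two items now and reserve the metabolomics money until we have repeated the rescue at a tolerated dose.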